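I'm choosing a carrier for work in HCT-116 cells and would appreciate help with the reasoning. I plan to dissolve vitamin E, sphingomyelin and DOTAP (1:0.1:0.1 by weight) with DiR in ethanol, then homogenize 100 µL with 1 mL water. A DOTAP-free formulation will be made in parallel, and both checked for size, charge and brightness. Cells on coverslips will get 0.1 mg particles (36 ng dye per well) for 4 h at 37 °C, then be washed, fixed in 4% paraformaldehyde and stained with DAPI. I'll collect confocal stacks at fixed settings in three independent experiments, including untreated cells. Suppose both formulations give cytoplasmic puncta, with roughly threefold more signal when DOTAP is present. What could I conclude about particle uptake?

The microscope sees DiR, so the first question is whether the dye stays with the droplets. It isn't covalently attached, and any that transferred to membranes or serum lipoproteins could also end up in puncta. However, DiR has two C18 chains and negligible water solubility, and an oily vitamin E droplet is a good host for it. For transfer alone to explain your result, it would have to be much greater with DOTAP and supply about two thirds of that signal within four hours. Some exchange is possible, but that much is unlikely from such similar carriers. Extensive transfer at the cell surface would also tend to give membrane outlines alongside the puncta.

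Brightness could mislead if the dye were quenched in one formulation and then brightened inside cells. Your loading is only 0.036% by weight, roughly one dye molecule per several thousand lipid molecules, so substantial self-quenching is unlikely. Your brightness check will also reveal any starting difference large enough to matter.

Cationic droplets can also stick to the cell surface and survive washing. That could inflate a whole-cell measurement, but your stacks let you separate peripheral signal from puncta at the depth of the nucleus. Quantify the interior signal per cell, since that is the evidence for internalisation. Paraformaldehyde without detergent or solvent should preserve the distribution reasonably well.

Provided the two formulations have comparable brightness and size, you can reasonably conclude that HCT-116 cells internalise both, and that DOTAP increases the amount of carrier accumulated at four hours by roughly threefold. That fits stronger binding of positively charged droplets to the cell surface, followed by endocytosis. The puncta are most likely endosomes or lysosomes, so they don't establish that the droplets remain intact or release cargo into the cytosol. On uptake, the DOTAP formulation is the better choice.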